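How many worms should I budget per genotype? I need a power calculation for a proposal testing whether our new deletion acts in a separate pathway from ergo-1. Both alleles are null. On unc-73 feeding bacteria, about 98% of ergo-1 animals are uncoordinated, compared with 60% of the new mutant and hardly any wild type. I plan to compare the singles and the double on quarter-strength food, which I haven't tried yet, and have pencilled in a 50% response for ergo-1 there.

Settle the dose before the sample size. With so little effect in wild type, ergo-1 may barely clear the knockdown threshold, and replacing even a third of the food could bring it near zero. At quarter strength every genotype might move normally, which extra worms would not fix.

Pilot ergo-1 on 100%, 85%, 75%, 67% and 50% RNAi culture in density-matched vector. Support for this window is limited, so go lower if the response stays high. Choose the strongest mixture giving roughly 5–20% affected, and use that measured baseline in place of your 50%.

For 80% power at a two-sided 5% level, the number per genotype is approximately 7.85 × [p1(1 − p1) + p2(1 − p2)] / (p2 − p1)². A baseline p1 of 0.10 and a smallest interesting p2 of 0.30 require about 60 worms. Treat that as a minimum, because plates vary. Repeat across batches, each containing all genotypes and their vector-only controls. Claim separate pathways only if the double exceeds both singles and a second weak clone agrees.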